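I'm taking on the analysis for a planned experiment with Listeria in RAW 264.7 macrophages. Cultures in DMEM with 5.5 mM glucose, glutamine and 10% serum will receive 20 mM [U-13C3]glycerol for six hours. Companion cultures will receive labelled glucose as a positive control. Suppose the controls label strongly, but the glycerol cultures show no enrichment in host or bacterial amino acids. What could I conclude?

I'd ordinarily suspect the extraction or the GC-MS, but strongly labelled controls would clear both.

They wouldn't test the tracer's journey, though. It has to cross a host that is being fed something else, and one nutrient can close the door on another. When that happens, failure to arrive looks just like failure to be used. A control carrying its label on a different compound can't tell the two apart.

Here the glucose in the DMEM might keep glycerol out of the macrophages, and an unlabelled host would fit that. Writing that Listeria can't use glycerol in these cells could mean dismissing a working pathway. I could only call the experiment uninformative on that question.

In J774A.1 macrophages, labelling from glycerol can vanish from both host and bacteria at 2.5 mM glucose, less than half our level, while the cells remain healthy. The cause is probably inhibited uptake. That rests on one cell line, so I can suspect it in RAW cells but must check.

I'll ask for wild-type infections labelled with and without glucose. Both sets should be grown in ordinary medium, with one washed at infection into glucose-free medium containing 20 mM labelled glycerol and 2 mM glutamine. We'll hold withdrawal to about six hours and compare viability and bacterial counts. If glucose is the obstacle, label should appear only in the set without it, and that is where I'll judge bacterial use, by whether bacterial enrichment clearly exceeds the host's.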